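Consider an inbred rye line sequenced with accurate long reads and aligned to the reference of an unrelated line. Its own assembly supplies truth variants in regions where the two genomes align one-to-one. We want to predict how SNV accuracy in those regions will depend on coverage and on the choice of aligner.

Each read comes from shared sequence or from sequence the reference lacks. The latter may match one related repeat best, mapping confidently inside scored regions. Its differences add M false calls, giving precision T/(T+E+M), with T true calls and E other errors. Depth strengthens M, which can outweigh polyploidy's cost.

To isolate M, simulate 10-fold and 30-fold reads, retain those originating mostly in one-to-one regions, and compare with unfiltered calls. Precision should recover and stop declining.

Better repeat matching cannot supply missing loci. Expect Winnowmap2, minimap2's equal in humans, to give lower F1 here, but verify this thinly supported ranking.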